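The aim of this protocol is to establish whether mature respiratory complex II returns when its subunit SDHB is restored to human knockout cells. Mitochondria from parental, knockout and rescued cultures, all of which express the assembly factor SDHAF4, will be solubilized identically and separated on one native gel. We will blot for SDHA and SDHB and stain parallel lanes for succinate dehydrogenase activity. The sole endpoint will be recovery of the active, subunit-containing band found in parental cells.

A rushed reading of such gels can give an assembly intermediate the wrong name by adding up the masses of its apparent components. For instance, purified human SDHA with its factors SDHAF2 and SDHAF4 weighs about 100 kDa but runs near 150 kDa on 10% native gels. Positions are inconsistent between laboratories, so projects that name intermediates must check their own with purified standards and binding tests.

Our endpoint involves no such inference. The mature enzyme is recognized by its subunits and its activity, with the parental lane showing where it runs. Its identification would stand whatever apparent mass the markers gave it.

The analysis will therefore follow normal practice. We will locate the parental activity band, align it with the SDHA and SDHB signals, and measure the same region in the knockout and rescued lanes. Signals will be corrected for background and normalized to mitochondrial loading. If both subunits and activity reappear together in the rescued cells, we will conclude that mature complex II has been restored.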